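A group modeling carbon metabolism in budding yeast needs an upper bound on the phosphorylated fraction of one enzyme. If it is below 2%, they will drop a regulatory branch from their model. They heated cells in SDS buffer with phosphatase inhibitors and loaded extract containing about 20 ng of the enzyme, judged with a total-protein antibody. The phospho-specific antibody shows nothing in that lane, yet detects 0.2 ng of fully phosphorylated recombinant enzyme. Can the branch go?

Dividing 0.2 by 20 suggests a 1% ceiling, but consider how a band arises. In the linear range, the phospho signal is P = a × N × f × r. Here a is the antibody response, N the enzyme loaded, f the fraction phosphorylated in cells, and r the share of that phospho signal surviving preparation. The total signal is T = b × N, where b is the other antibody's response.

The standard calibrates a, and T supplies N. Neither measures r, so the blank establishes only that f × r is below 0.01. Heating cells in SDS can push r toward zero even with inhibitors, leaving f unconstrained.

Since P/T is proportional to f × r, holding f constant reveals differences in r. That dictates the procedure.

1. Divide one culture, pellet at 4°C, and freeze immediately in liquid nitrogen.
2. Extract one pellet in hot SDS. Suspend the other in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF and protease inhibitors.
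3. Beat that suspension with 0.5 mm glass beads for three one-minute rounds, cooling between them.
4. Add SDS loading buffer. Keep half unheated and give half five minutes at 95°C.
5. Run 50 µg of all three preparations together and compare P/T, which is a relative measure and does not give occupancy.

A band exclusive to bead lysis invalidates the ceiling, provided it is specific. It should be absent from a viable site mutant and excess unphosphorylated protein, and shift upon tagging. If heating removes it, stop heating. If both halves keep it, suspect another feature of the hot extraction. If everything is blank, add phosphorylated standard before lysis to check r, then consider enrichment and growth conditions.

Evidence for such losses is thin, most phosphoserines survive brief boiling, and the heating and spike-in checks are unvalidated diagnostics. Still, keep the branch until recovery has been examined.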